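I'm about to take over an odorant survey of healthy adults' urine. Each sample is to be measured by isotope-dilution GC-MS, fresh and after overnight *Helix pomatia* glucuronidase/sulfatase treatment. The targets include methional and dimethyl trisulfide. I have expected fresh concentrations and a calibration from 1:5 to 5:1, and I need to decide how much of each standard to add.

I can't choose these spikes from structures. Neither sulfur compound has an obvious conjugation site, yet treatment typically multiplies both by ten to fifteen, for reasons still unknown. Fresh-level spikes would usually leave them above calibration.

I'll pilot one urine fresh, treated and incubated without enzyme, alongside an enzyme blank. For the treated sulfur spikes, I'll first try fresh concentration × urine volume × 12. I'll adjust and rerun anything outside 1:5 to 5:1, then make a separate treated-urine mixture matched to the levels I measure.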